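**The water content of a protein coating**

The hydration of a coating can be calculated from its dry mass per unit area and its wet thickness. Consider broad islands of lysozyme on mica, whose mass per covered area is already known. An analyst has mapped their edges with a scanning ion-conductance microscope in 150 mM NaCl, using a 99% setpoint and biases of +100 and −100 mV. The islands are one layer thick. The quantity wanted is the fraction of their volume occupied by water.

The water fraction is 1 − Γ/(ρt), where Γ is dry mass per area, ρ is protein density and t is thickness. Obtain t by atomic force microscopy at about 100 pN, since an inflated height would be counted as water.

Ion-conductance heights include the pipette's standoff d, which depends on surface charge σ and bias V:

h(V) = t + d(σ_protein, V) − d(σ_mica, V).

Averaging the polarities leaves an error that can reach nanometres. Standoff is largest near zero charge and declines on both sides, so strongly charged surfaces appear depressed even in the mean. These islands also lack a step between identically charged layers, where standoffs would cancel.

If force microscopy is unavailable, estimate t as follows.

1. Calculate σ_protein − σ_mica ≈ 5.8[h(−100) − h(+100)], using nm and mC/m².
2. Simulate d(σ, V) for your pipette with the Poisson–Nernst–Planck equations.
3. Find σ_mica by matching the standoff difference between bare-mica approach curves at the two biases.
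4. Solve the height equation for t.

This correction rests on limited lipid evidence, so a protein result remains provisional until checked independently.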